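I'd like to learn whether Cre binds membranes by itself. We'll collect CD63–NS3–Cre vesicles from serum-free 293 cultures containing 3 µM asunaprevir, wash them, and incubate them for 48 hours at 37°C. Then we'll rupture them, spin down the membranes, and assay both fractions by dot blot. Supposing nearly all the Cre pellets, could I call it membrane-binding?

That inference requires an engineered link to have broken once you stopped protecting it. A paused reaction need not resume in another environment, and a surviving link can then masquerade as a natural affinity.

Your link joins Cre to CD63. After inhibited production it remains almost wholly intact, even through 72 hours of warming, and the reason is unresolved. Cre would pellet because it is anchored, which a dot blot cannot reveal.

Grow the producers with no asunaprevir, since cleavage seems sufficiently slow to let some Cre be loaded and then freed. Isolate the vesicles cold at 48 hours and drop the incubation. Some fusion will remain, so run both fractions on a western blot. Ignore the fusion, roughly 60 kDa above free Cre, and judge binding only from where the free band goes.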